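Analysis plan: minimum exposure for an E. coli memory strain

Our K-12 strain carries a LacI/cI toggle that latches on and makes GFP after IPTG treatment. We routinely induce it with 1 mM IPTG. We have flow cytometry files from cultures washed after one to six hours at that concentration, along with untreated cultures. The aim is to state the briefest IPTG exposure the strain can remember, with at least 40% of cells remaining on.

The minimum will be estimated from concentration and duration together. The existing files support a figure for 1 mM only. A dose that works when left in the medium can be far too weak for a brief pulse, and fivefold more may cut the requirement from hours to roughly half an hour. Faster, fuller inactivation of LacI is the likely reason. That mechanism is unconfirmed and the evidence is narrow, so we will measure the gain in our own strain.

1. We will cross 1, 2.5, 5 and 10 mM IPTG with pulses of 15, 30 and 60 minutes, plus a long exposure known to work. The upper doses matter most, because a small increase can miss the threshold. Growth will be checked at each dose.

2. Cultures will be washed twice and grown without IPTG for several doublings. A construct lacking the feedback repressor will be treated identically. Unless it ends up off, we cannot distinguish memory from leftover IPTG or GFP.

3. We will count individual cells above a threshold set from untreated cultures. Pulsed cells can be severalfold dimmer than continuously induced ones, so a gate based on the latter would undercount them.

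4. For each concentration, the minimum will be the shortest pulse leaving at least 40% on. We will extend the grid until extra IPTG stops helping or impairs growth, then add points near the boundary. The fraction may level off well below 100%.

5. We will follow persistence under the intended culture conditions, since the signal may fade sooner without regular subculturing.

Each reported minimum will give duration, concentration, switched fraction and time since washout. Suitability for an application will be judged at the concentration that application supplies.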